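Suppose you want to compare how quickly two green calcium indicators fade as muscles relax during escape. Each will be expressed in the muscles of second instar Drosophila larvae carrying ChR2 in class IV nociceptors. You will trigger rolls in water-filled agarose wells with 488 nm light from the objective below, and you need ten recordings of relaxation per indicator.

**1. Will twenty rolls per indicator be enough?**

Probably not. Expect about four useful recordings, because roughly four rolls in five show the facing muscles contracting into the C-bend. Clockwise and counterclockwise rolls are about equally frequent, so counting directions will not reveal the shortage.

**2. What should you do before the main experiment?**

Classify about 20 rolls as contracting or relaxing, and keep the setup if the counts are similar. If relaxation is scarce, try stimulating from above. This may not help, since the imaging light still excites ChR2 from below. A reversed ratio shows that light placement can select the phase, while an unchanged one leaves the cause unsettled.

**3. What if relaxation remains scarce?**

Record more. Six rolls per useful view is an untested allowance, giving 60 per indicator and far more larvae, since few roll. If that is unaffordable, try activating the downstream Goro neurons, which some rolling pathways bypass. They give both orientations, though not necessarily more relaxation. Score another 20 rolls and switch only if the relaxing share rises.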